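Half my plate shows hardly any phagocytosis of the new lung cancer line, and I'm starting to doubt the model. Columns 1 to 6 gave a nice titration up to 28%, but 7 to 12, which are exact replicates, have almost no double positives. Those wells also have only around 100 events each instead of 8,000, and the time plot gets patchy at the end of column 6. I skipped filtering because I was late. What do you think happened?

The cytometer almost certainly clogged at the end of column 6, probably on a clump from the unfiltered samples. A patchy time plot followed by a drop from 8,000 events to 100 is an acquisition failure, and those wells tell you nothing about phagocytosis. Your titration to 28% is good reason to keep the model.

If you still have the plate, look at columns 7 to 12 under a microscope, then run beads or clean cells on the instrument. That should separate the possibilities:

- If the wells contain cells and the beads run slowly or erratically, it is a clog. Run the instrument's unclog or backflush routine, followed by the recommended cleaner and water, and confirm a steady bead rate.
- If the flow stays erratic, check for air or a sampling fault. Check the sheath level, prime the system and verify probe height, then ask the facility to inspect the probe if it persists.
- If the beads run normally, the blockage may have cleared, so try one filtered well. Only if the wells were already short of cells would I suspect lost pellets or incomplete harvesting.

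You may be able to rescue the experiment, because a blocked probe often leaves much of the sample behind. If the cells were fixed, or have been kept cold and dark for only a few hours, resuspend them, filter through 40 to 70 µm mesh and reacquire. Rerun a couple of the good wells too, if anything remains, to check that waiting hasn't changed the result.

For the existing data, exclude columns 7 to 12, and keep only the stable portion of column 6 using a time gate. Check the earlier wells for steady flow as well.

Next time, filter just before acquisition, use cold buffer with 2 mM EDTA, and add mixing and rinses between wells. If the line is stringy after harvesting, treat it with DNase I in magnesium-containing buffer before adding EDTA.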